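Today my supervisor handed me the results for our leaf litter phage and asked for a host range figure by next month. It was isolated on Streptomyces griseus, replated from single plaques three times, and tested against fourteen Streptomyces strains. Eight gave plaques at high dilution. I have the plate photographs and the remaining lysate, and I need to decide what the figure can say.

I need to sequence that exact lysate and go through every well-covered contig of a de novo assembly. Three replatings can carry two unrelated phages along, in which case some of my eight hosts might belong only to the companion. The photographs can't tell me who made each plaque. I'll check doubtful joins against the reads and watch for mixed bases, since near relatives can assemble as one.

I'll book the electron microscope too, and see whether heads and complete tails from many intact particles fall into groups. Sheath length alone would mislead me if some have contracted. With two genomes and two clearly separated tail lengths, I can make a working match, because the tails should have about the same ratio as the tape measure genes. Similar tails would leave it unresolved.

Each positive strain then needs its identity confirmed and its plaques tested by genome-specific PCR, beside an uninfected lawn sample. A mixture means trying to separate the phages on different hosts, then verifying and retesting them.

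If time runs out, my caption will read, "Strains on which the plaque-purified lysate formed plaques. Purity was not independently confirmed."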